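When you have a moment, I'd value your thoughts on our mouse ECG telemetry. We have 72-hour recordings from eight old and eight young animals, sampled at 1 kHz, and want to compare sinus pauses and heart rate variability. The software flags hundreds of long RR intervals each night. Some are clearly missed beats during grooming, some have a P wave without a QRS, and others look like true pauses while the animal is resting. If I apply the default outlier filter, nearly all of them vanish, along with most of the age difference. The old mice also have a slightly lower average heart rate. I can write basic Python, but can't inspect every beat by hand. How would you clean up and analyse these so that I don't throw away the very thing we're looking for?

I would run two separate analyses, keeping genuine long intervals for counting pauses and using only normal sinus intervals for HRV. Turn off the default filter, because interval length alone cannot distinguish pauses from artefacts.

- Mask poor signal first, using noise, clipping and dropouts in short windows. Record each animal's usable time.
- Flag RR intervals above twice the local median, then check that your conclusion holds at 1.5 times.
- Search each gap using that animal's average QRS and P waves as templates. An overlooked QRS means missed detection, an on-time P without a QRS means AV block, and a clean baseline with neither means a sinus pause. SciPy's correlate and find_peaks are enough.
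- Validate about 50 events per mouse, blinded to age, plus some unflagged stretches. P waves are the hardest part to automate.
- Calculate SDNN and RMSSD in clean, resting two-minute windows, separating light and dark phases. Never take successive differences across removed beats.

Report pause duration and pauses per usable resting hour, with AV block counted separately. Slower rates inflate HRV, so also adjust for mean RR. Compare animals, giving eight values per group.

If the age difference appears in pauses but disappears from cleaned HRV, that is a meaningful result, consistent with intermittent sinus dysfunction or vagal episodes. Recording after atropine would help separate those.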